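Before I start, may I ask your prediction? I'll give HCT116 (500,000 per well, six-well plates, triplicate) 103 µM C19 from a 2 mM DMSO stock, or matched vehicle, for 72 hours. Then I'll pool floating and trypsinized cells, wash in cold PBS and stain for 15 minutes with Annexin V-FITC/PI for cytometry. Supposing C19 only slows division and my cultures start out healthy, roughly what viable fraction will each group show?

If C19 only slows division, you would ordinarily expect about 90–95% viable cells in both groups. But reaching 103 µM from a 2 mM stock is only a 19-fold dilution, so both receive about 5.2% DMSO. HCT116 generally tolerate 0.1–0.5%, whereas 5% for three days should largely halt growth and cause substantial death. Because you collect the floaters, those dying cells will be counted.

Your controls could conceal this. The starting cultures would look healthy, the staining would work, and the matched vehicle would agree with the treated wells. You might conclude that C19 adds nothing, when the solvent had already suppressed the division it acts on. At roughly ten times the usual solvent ceiling, that is likely.

Crowding could also lower viability, since 500,000 HCT116 would normally reach confluence within 72 hours, but the DMSO should prevent that here. Trypsinization can add some Annexin-positive cells, though usually only a few percent with gentle handling.

I expect both groups to show similarly depressed viability, very roughly 30–70% Annexin V/PI double-negative and possibly lower, with the exact level needing measurement. Before starting, make a stock of at least 21 mM for 0.5% DMSO, or about 100 mM for 0.1%, if solubility allows. Add medium-only wells, seed nearer 100,000–150,000 cells, and count cells at harvest. Both groups should then be around 90% viable or better, with fewer cells in the C19 wells.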